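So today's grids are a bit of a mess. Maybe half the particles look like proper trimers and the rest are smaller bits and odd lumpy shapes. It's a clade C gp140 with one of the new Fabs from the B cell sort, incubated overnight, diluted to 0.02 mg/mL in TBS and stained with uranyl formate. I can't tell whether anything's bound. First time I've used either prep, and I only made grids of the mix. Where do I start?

Start with a grid of the gp140 alone and one of the Fab alone, at the same concentrations and in the same buffer as in the mix. My best bet is that the gp140 was already heterogeneous, with excess Fab supplying many of the small bits. Clade C constructs often form native-like trimers poorly, and uncleaved, unstabilized gp140 is typically splayed and lumpy. Include both fresh gp140 and some held overnight under the same conditions.

If the fresh gp140 looks bad, check it by SEC or blue native PAGE and use just the trimer peak. SEC won't remove misfolded trimers, so you may need PGT145 affinity purification, if your strain binds it, or a stabilized SOSIP or NFL version. If only the overnight sample looks bad, cut the incubation to an hour at room temperature or keep it at 4 °C.

The Fab grid should show particles about 7 nm long, often with two lobes or a central hole. Those are harmless background. If you see clumps, spin the prep hard or clean it up by SEC.

If both look fine separately, the Fab may be pulling the trimer apart, as some antibodies do during long incubations. Compare 15 minutes, two hours and overnight. A progressive loss of trimers supports this, and the early sample is then your best chance of an intact complex. Seeing Fab only on single protomers doesn't prove it, since some Fabs, including certain V2 ones, can't reach their epitope on a closed trimer and need a more open construct. If even a trusted trimer looks poor, make fresh uranyl formate and try areas of thicker stain.

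Meanwhile, today's grids may still answer the binding question, which is hard to judge by eye. Collect 10,000 to 20,000 particles, including the odd ones, and look for Fab-sized projections in the 2D classes, since some of those lumps could be your complex. If it stays ambiguous, test the Fab against this gp140 by BLI, especially if the sort used a different bait. For the next grids, use about two Fabs per protomer and stain immediately after diluting so weak binders stay on.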